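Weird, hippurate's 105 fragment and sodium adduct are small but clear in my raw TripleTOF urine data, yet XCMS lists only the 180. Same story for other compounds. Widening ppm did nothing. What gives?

Most likely centWave's intensity prefilter is dropping them. The default requires three scans at or above 100 counts, which small peaks in centroided TripleTOF files often miss, whatever the ppm or snthresh. Turn it off by rerunning one file with prefilter = c(0, 0) and noise = 0, and look for 105.034 and 202.047 at hippurate's retention time.

If they're still missing, plot both from the converted file and check chromPeaks():

- If the traces are absent, reconvert with centroiding and no intensity threshold.
- If they're present but unpicked, lower snthresh to about 5 and the minimum peak width to about 3 s.
- If they're picked but missing from the final table, lower minFraction in grouping.

Also confirm that you saw the 105 in the MS1 survey scan, since standard peak picking ignores MS/MS. Expect a slower run and extra noise features, which blank and QC filtering will trim. Raise the prefilter again only as far as your known compounds keep their fragments and adducts.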